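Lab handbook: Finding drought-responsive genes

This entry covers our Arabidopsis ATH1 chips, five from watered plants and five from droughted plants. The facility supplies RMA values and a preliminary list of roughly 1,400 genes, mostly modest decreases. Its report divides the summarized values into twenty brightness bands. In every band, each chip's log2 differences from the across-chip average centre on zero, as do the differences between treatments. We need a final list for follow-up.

1. Read the band summary first. RMA sometimes leaves a bias that varies with intensity, particularly when most regulation runs one way, and this can fill a list with small false changes. It would push the bulk of genes off zero in some bands. Ours sit on zero throughout, for chips and treatments alike, so that bias is absent.

2. Keep the supplied values. Lowess correction on a rank-invariant gene set works by subtracting a trend, and these chips have none to subtract.

3. Remove the control probe sets, because they report on the assay and say nothing about drought.

4. Compare droughted with watered plants using a moderated t-test. Sharing variance information across genes steadies the estimates when there are only five replicates.

5. Apply the Benjamini-Hochberg adjustment at the planned false discovery rate, since thousands of genes are being tested together.

6. Report fold changes beside adjusted p-values, so that colleagues can choose targets by effect size. Describe the excess of decreases as part of the drought response.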